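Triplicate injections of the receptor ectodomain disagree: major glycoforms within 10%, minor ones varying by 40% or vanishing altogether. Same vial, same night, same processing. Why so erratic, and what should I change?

Most likely the minor glycoforms are too close to the noise. Assuming these are intact protein spectra, deconvolution turns small fluctuations into large differences, and a peak just below its threshold disappears entirely. Agreement within 10% for the major forms suggests the sample is basically sound.

Check this first in the data you have. Average the same retention window in each run and inspect a vanishing glycoform at its three strongest expected charge states. If it is barely above baseline, you need more signal. Try two to three times the load, 5 to 10 microscans on an Orbitrap, and a lower resolution setting, around 15,000 to 17,500, which usually favours large proteins. Narrow the scan range to the charge envelope too. If you use TFA, look for adducts at +114 Da, which split the signal. On an Exactive-type instrument, try all-ion fragmentation at minimum energy, which can strip them even when in-source CID does not, and check that sialic acids survive.

If the raw peaks are clear and consistent, processing is responsible. Identical settings can still select different scans, and glycoforms elute at slightly different times. Use a window covering the whole peak, restrict the mass and charge ranges, lower the detection threshold and integrate a fixed list of glycoforms. Treat any mass lacking a consecutive charge series as a probable artefact.

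If the raw peaks themselves vary despite good signal, look at run order and the ion current. A jagged trace points to unstable spray, so clean or replace the emitter. A steady rise suggests carryover or column conditioning, which calls for two conditioning injections and a blank to check the wash. A steady fall suggests adsorption, so use a low-binding vial.

Next time, run five injections at the higher load. Set your quantification limit where the CV stays below 20%, and report weaker forms as detected but not quantified, never as zero. If those forms matter and still scatter, simplify the mixture with sialidase or measure glycopeptides. For glycopeptide data, quantify from extracted MS1 peaks, because data-dependent selection misses weak precursors unpredictably.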